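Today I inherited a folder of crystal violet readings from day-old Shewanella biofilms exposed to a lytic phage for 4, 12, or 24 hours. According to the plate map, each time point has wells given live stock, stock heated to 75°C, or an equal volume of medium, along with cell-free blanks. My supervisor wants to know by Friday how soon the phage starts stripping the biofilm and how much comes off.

A quick normalization to the heated wells could show removal that never happened. Heated stock can build up biofilm by itself, which would inflate losses and mask gains. I will therefore divide by the medium wells. For each run and time point, I need 100 × (treated − medium) / medium from blank-corrected means, once for live stock and once for heated stock as its own treatment. Not every lab sees this effect, so I will also check whether heated divided by medium departs from one on these plates.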